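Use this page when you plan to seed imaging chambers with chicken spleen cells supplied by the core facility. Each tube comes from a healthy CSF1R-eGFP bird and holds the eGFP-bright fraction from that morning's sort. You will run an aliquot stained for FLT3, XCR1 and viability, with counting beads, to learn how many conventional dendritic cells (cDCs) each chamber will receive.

Use the standard template, with its eGFP gate first.

1. Select live, single, green cells. In whole spleen from this line, that misses cDCs with little or no fluorescence, but these tubes hold cells already selected for brightness.
2. Count the FLT3-high XCR1-positive events, because other cell types are green too.
3. Convert to a concentration using the beads, and multiply by the seeding volume to get cells per chamber.
4. Record the result as "eGFP-positive cDCs", since it describes the sorted fraction, and seed the chambers.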